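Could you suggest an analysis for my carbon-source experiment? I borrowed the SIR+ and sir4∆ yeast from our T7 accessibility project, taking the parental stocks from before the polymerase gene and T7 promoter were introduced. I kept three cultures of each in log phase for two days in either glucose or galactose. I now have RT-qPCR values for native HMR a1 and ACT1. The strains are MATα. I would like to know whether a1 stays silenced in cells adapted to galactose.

A repression ratio can depend on how long the chromatin has faced the enzyme used to probe it. With galactose-driven T7 polymerase, HMR resists strongly at first and then leaks, which is why those experiments need raffinose starters and early sampling. Your parental stocks make no T7 polymerase, however. Galactose is simply their food, and adapted cultures are the right material for your question.

I would run the ordinary steady-state comparison. For each culture, subtract the ACT1 Ct from the a1 Ct to get ∆Ct. Within each sugar, subtract the mean sir4∆ ∆Ct from the mean SIR+ ∆Ct. Two raised to that difference is the fold repression, provided both primer pairs amplify with close to full efficiency. To compare the sugars, test the genotype-by-sugar interaction on the ∆Ct values, treating cultures as replicates.

Check your reactions without reverse transcriptase, and dilute some sir4∆ RNA to find your detection limit. If silenced a1 falls below it, quote a minimum repression for that sugar and skip the interaction test. You need not regrow anything.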